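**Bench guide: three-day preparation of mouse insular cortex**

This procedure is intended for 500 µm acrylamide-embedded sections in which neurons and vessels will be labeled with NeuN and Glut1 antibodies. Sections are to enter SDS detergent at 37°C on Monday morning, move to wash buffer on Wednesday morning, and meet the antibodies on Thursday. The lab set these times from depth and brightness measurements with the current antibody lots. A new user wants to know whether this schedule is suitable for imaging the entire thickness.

1. Take the sections out of SDS on Wednesday, as scheduled. That makes two days in detergent, and the third preparation day is a wash. Trouble arises when clearing itself lasts three days, which leaves 18-hour NeuN and Glut1 stains shallower in such mouse cortex than two days does. Because laboratories see different outcomes, each should compare clearing times for itself, and our schedule already rests on those measurements.
2. Wash for the full day in phosphate-buffered saline containing 0.2% Triton X-100. This removes detergent left from clearing, so do not shorten it to save a day.
3. On Thursday, warm the sections in that buffer for one hour at 50°C, because heating improves both labels.
4. Add fluorophore-conjugated antibodies at 5 µg/mL and leave them at room temperature for three days. This temperature benefits both stains, and the duration is workable for 500 µm mouse sections.
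5. Wash, mount and image from one face to the other. The detergent exposure is already right, so process the whole batch as written.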